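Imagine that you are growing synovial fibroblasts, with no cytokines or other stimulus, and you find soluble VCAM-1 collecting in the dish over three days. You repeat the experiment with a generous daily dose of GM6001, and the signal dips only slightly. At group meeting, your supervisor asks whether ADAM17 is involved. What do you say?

You say that you cannot tell yet. We learn to trust these compounds from bursts of stimulated shedding, where they work well. Over days in resting cells, they can make an important enzyme look trivial, even if you keep replacing them. We don't know why, and there is too little evidence to say how often. You find out for your cells by taking the enzyme away.

So make stable knockdowns with two different ADAM17 hairpins, plus a non-targeting control. Check by western that the protein is depleted on day zero and still depleted on day three. Measure VCAM-1 in the medium, per cell. Divide knockdown by control and subtract from one. That is the fraction lost. Do this at least three times, covering two isolates.

Then get a second opinion by overexpressing TIMP-1, TIMP-2 and TIMP-3 separately. ADAM17 predicts that only TIMP-3 works. Check caspase-3 too, because dying cells will confuse you.

If both hairpins cut release, tell your supervisor that it depends on ADAM17. You may dismiss a major role only when thorough depletion changes nothing and your confidence interval excludes a worthwhile effect.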